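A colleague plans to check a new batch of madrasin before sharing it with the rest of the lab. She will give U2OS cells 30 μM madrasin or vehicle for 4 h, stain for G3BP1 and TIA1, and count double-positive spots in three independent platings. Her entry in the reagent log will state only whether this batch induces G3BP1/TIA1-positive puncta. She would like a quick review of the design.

The design fits its purpose. Trouble would arise if she called these spots stress granules, since madrasin puncta are not canonical ones, or if she drew conclusions about granule assembly, since unstressed cells hide the suppression caused by some splicing inhibitors. Such claims call for an arsenite challenge and classification of the puncta. Her entry, though, will say only whether marker-positive puncta appear, and drug versus vehicle answers exactly that. She should keep imaging settings and thresholds constant across coverslips and go ahead with the two conditions.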